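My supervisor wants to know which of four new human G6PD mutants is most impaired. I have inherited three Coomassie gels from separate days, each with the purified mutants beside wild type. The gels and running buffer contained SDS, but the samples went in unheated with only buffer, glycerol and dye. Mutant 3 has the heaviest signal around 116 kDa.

That heavy signal could mean trouble. Functional G6PD mostly dissociates on such gels, while severe mutants with poor structural NADP+ binding survive as slow, dysfunctional dimers. Total dimer would reward them.

I'll measure the top, middle and bottom dimers and the monomer individually, subtract background, and divide each by their sum. More top dimer with less monomer than my own wild type marks a probable defect, though a normal lane clears nobody. Findings elsewhere are mixed, so whoever uses my ranking should check it against activity.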